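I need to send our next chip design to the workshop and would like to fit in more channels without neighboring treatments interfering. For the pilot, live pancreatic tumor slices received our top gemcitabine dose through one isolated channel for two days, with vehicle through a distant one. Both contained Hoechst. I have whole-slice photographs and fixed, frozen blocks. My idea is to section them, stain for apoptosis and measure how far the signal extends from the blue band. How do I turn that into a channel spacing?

Your spacing depends on knowing where the channel lay, so capture that position from dry sections. Hoechst that stayed in place through fixation can spread across all nuclei when a section is wetted. A widened band would make the drug seem better confined to its delivery zone than it was, and uniform labeling would leave you no origin to measure from. Skipping DAPI or imaging first in buffer offers no protection.

1. Collect consecutive sections perpendicular to the channels.
2. Let the frozen slides warm inside a closed jar with desiccant, then dry them in air, shielded from light.
3. Acquire full-section images of the dye and tissue boundary with nothing on the tissue, including mountant or a coverslip. Confirm that the delivery surface and both bands show, at positions consistent with the chip and your photographs.
4. Only then run the apoptosis immunostain, with a counterstain if you like. An adjacent dry section can supply the map for any slide wetted by mistake.
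5. Match the images by their contours and holes, keeping the apoptosis signal hidden. Transfer the channel centers from the dry image.
6. Lay strips of equal width and depth outward from each center, much wider than your alignment error. Calculate stained area divided by tissue area for each, and find the distance at which gemcitabine becomes indistinguishable from vehicle.
7. Space the new channels so that each measurement strip lies beyond its neighbor's reach. Center to center, allow at least that distance plus half a strip width, with some margin.

Over two days, dye can travel hundreds of micrometers sideways, but let your drug's measured response set the design. The spreading on wetting has been described only qualitatively, with no measured rate, so use one extra section to compare the pattern before and after a drop of buffer.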